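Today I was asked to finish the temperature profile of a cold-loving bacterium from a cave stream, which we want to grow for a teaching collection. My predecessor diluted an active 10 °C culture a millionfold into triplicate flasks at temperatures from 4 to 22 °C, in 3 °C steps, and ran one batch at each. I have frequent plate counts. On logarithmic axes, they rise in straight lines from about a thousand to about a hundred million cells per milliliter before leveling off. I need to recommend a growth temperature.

Is one batch enough? It would not be for a slow culture started with a large inoculum. A fivefold dilution gives only about 2.3 doublings, so a temperature that wears cells down over generations can still look best, and it takes three or more passages to check.

But these counts climb a hundred-thousandfold at a constant rate. That is log2(100,000), or nearly 17 doublings, about as many as seven of those passages. Progressive slowing over that span would have bent the lines. They are straight, and because they are plate counts, they represent cells that can still reproduce. I have no reason to add a transfer series.

I will fit ln(count) against time for each flask, omitting the plateau, and average the three slopes at each temperature. The highest mean gives my recommendation, or a range if its neighbors are indistinguishable. I will include the doubling time, ln(2) divided by the slope, and note that the 3 °C spacing limits how closely I can place the optimum.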